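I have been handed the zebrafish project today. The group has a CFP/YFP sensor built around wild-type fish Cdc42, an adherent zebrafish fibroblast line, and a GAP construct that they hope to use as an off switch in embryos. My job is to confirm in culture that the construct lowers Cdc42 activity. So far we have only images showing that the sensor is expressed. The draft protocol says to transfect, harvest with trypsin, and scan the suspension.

I need the sensor to be on before I can see anything turn it off, so the harvest worries me. Trypsinization can take overexpressed TC10 sensor in HEK293T cells from nearly fully active to baseline. If ours does likewise, I could reject a perfectly good construct. I don't know that this carries over to fish Cdc42, so I will check first.

I will measure wild-type, active mutant and inactive mutant sensors, each both attached and trypsinized. With excitation at 433 nm, my R is the blank-subtracted emission at 527 nm over that at 475 nm. Within each preparation, I will place the wild type using (R − R_inactive)/(R_active − R_inactive).

If only attached cells score near one, I will test the construct on monolayers. If suspended cells also stay high, the draft is usable. If both score near zero, neither can give a meaningful negative.

The real test needs sensor alone, a known GAP, an unrelated GAP and at least three independent transfections. Should trypsin lower the baseline, I will keep that preparation for testing GEFs.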